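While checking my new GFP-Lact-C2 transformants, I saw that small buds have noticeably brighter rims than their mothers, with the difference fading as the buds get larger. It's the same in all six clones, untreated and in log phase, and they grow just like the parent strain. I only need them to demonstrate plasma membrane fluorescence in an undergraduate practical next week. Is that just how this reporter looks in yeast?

Yes, that is the expected pattern. Lact-C2 binds phosphatidylserine, which is polarized in budding yeast: secretory traffic concentrates it at the emerging bud, and the difference fades as the bud enlarges and growth becomes less focused. With six clones agreeing and growing normally, you have nothing to troubleshoot.

For the practical:

1. Pick a clone with clear rims, keep a second as a backup, and freeze glycerol stocks of both.
2. Grow it overnight in synthetic medium, maintaining selection if the reporter is on a plasmid. Dilute to an OD600 of about 0.15 four to five hours before class, so there are plenty of small buds.
3. Spin the cells gently, resuspend in a little synthetic medium, and mount about 3 µL under a coverslip. Avoid YPD, which fluoresces, and add extra adenine during growth if the strain is ade2.
4. Use a GFP filter set and a 60× or 100× oil objective. Have students find cells in transmitted light to limit bleaching, then focus through the middle of the cell for the sharpest ring.

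Save a few images beforehand in case a microscope misbehaves. Students will probably notice the bright buds too, which gives you a ready example of cell polarity.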